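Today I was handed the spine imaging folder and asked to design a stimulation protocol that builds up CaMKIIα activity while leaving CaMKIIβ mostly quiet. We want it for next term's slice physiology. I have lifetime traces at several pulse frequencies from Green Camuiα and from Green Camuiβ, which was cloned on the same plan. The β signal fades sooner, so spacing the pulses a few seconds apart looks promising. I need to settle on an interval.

First I must check that each sensor assembles. I'll run cleared lysates through Superose 6, following GFP fluorescence, and compare each with its singly tagged isoform. Extra late peaks, without cleavage on a denaturing gel, would indicate incomplete holoenzymes.

Tags that suit α apparently disrupt β, and subunits need neighbours to phosphorylate them for lasting activity. My interval might therefore exploit a defect that native β lacks. The evidence is only from lysate, and neuronal subunits might compensate. If sizing looks abnormal, I'll add untagged subunits, confirm assembly and remeasure buildup and decay before choosing.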